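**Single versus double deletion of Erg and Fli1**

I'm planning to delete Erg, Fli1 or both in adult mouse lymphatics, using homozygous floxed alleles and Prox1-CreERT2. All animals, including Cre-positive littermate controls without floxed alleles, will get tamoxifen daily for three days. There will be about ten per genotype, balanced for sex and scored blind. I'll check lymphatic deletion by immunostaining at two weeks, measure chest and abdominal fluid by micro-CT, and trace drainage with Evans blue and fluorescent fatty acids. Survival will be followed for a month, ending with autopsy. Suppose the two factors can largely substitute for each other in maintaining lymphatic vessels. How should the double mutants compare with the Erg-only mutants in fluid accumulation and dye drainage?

If the factors substitute for each other, Fli1 will keep Erg-deficient lymphatics largely working, whereas losing both removes that backup. Prox1 is also active in some heart valve endothelial cells, so could the fluid be cardiac? That would require valve damage severe enough to cause heart failure within weeks, which is unlikely from deletion in a small subset of adult valve cells. Your tracers also test lymphatic transport directly.

Erg-only mutants should therefore look close to controls, with little fluid and largely normal drainage. Double mutants should be much worse, accumulating chest and abdominal fluid, possibly milky with chyle, while Evans blue stalls or leaks and barely reaches the draining nodes.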